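When part of a system is removed, what is left of that part may hinder the rest. Removing more can then improve performance.

A large RNA shortened in stages, for instance, may lose its native fold at intermediate lengths and regain it when shorter still. Strands orphaned by the earlier cuts probably pair where they should not, until later cuts take them away.

In virus-infected mice, eliminating either CD4 or CD8 T cells can cost more lives than eliminating both. The explanation is unknown, so the resemblance is one of logic only. In neither case does the smaller removal predict the larger.

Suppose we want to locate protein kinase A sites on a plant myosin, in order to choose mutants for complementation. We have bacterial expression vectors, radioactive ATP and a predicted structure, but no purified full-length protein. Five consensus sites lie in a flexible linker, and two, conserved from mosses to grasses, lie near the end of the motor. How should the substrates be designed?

A convenient fragment covering the conserved pair will include an incomplete motor, the counterpart of the RNA's orphaned strands. If it misfolds, the linker will appear to be the only target. With kinesin and Aurora B, a bacterial fragment can test negative although a shorter piece labels efficiently. For myosin this is only a suspicion, which comparing lengths will test. The motor cannot be removed outright, since it holds the sites.

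Make one linker fragment and two around the motor pair, one of about 200 residues and a nested one starting at about 120. Cut in predicted loops, preserve each site's flanks, and record solubility. Kinase-dependent labeling of either keeps the region in play, and only failure of short, soluble versions justifies shelving it. Confirm positive sites and seek them in plant-derived protein, because truncation can uncover buried residues. If the conserved pair labels reproducibly, include it in complementation even if the linker dominates the gel.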